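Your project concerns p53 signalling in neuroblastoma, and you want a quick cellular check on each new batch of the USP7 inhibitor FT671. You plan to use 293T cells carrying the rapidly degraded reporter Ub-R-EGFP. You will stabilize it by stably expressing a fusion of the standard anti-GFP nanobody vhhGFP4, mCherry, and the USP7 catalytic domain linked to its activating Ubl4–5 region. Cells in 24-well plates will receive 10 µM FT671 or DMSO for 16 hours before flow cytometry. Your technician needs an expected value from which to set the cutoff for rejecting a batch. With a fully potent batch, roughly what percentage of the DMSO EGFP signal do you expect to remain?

Free Ub-R-EGFP turns over in minutes to tens of minutes, so sixteen hours would clear nearly all of it if inhibition restored its normal degradation. That would leave perhaps 5 to 10% of the signal. But I need the drug to undo everything the fusion does for that estimate to hold.

With biochemical potency around 50 nM, 10 µM FT671 should leave about 0.5% of USP7 activity, perhaps a few percent in cells. It binds the catalytic domain, so the truncated construct should remain sensitive, and several nanomoles per well vastly exceed the enzyme. However, activated USP7 can cleave on the order of once a second, and here its substrate is tethered. Even 1% activity could remove a ubiquitin every couple of minutes, which may still compete with commitment to degradation. High occupancy need not mean proportional reporter loss.

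Then there is the nanobody, which FT671 does not touch. It binds with roughly nanomolar affinity, and a stably expressed fusion probably outnumbers a short-lived reporter, so nearly all the EGFP stays bound. EGFP is already difficult for the proteasome to unfold, and a tight partner on its barrel risks protecting it without any catalysis. This nanobody also modestly brightens EGFP. The reporter could drag the whole complex into degradation, but I cannot count on that being efficient.

If bound reporter is lost mainly through division, with a halving time near a day, and inhibition adds degradation with a similar half-life, about 70% remains at sixteen hours. Reaching 10% would require a half-life of roughly two hours despite both forms of protection.

I expect roughly 70% of the DMSO signal to remain with fully potent FT671. My confidence in the number is modest, with 40% to nearly 100% plausible. Because drug-resistant protection of the reporter risks making good compound look inactive, I would tell the technician not to reject a batch on this readout alone.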